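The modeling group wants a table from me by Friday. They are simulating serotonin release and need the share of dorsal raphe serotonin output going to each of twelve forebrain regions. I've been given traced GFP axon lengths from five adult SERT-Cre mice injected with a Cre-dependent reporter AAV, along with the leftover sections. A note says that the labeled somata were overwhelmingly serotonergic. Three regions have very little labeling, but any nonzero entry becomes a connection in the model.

Before I normalize anything, I need to know whose axons were traced. These reporters can switch on without Cre, and the note about somata leaves room for a few other projection neurons. Several percent of stray fibers would hardly shift my large entries, but could make up the whole of a small one. The model would then contain a serotonin connection that we never demonstrated. I don't know how common such false targets are, so I'll have to look.

The leftovers from all twelve regions need antibodies against GFP, SERT and serotonin. In confocal stacks, I'll retain terminal fibers only where SERT or serotonin continues along them across planes, using nearby non-green serotonin axons as my staining control.

For each mouse and region, retained length over total GFP length gives a confirmed fraction. I'll multiply the original length by that fraction, then calculate the shares. A blanket discount would simply cancel out and preserve every false connection.

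Unconfirmed length gets its own column, because some may just be poorly stained. I'll warn the modelers that Friday is unlikely.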